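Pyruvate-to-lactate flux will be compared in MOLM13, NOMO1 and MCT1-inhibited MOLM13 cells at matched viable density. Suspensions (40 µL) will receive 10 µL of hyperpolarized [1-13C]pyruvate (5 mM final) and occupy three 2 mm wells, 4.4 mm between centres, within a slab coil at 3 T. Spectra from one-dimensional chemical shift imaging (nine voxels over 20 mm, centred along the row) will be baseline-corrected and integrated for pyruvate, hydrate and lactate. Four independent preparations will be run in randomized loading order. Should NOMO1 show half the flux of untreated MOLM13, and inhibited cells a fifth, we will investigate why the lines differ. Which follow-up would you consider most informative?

With only nine encoding steps, signal from one well can ring into other voxels, so a bright MOLM13 well might lend lactate to its neighbours. The geometry makes this minor. Each voxel is about 2.2 mm wide, so the wells sit almost exactly at the centres of voxels three, five and seven, with an empty voxel between each pair. Neighbouring wells fall around a zero of the point-spread function, where positive and negative lobes largely cancel. Leakage should be a few percent at most, as a rough estimate, which cannot account for twofold or fivefold differences. The difference between the lines is worth pursuing as biology.

The most informative follow-up is to separate pyruvate entry from intracellular conversion. Lactate labelling depends on transport, lactate dehydrogenase activity, NADH and the lactate pool available for exchange. The fall to a fifth with inhibitor shows that most MOLM13 labelling requires MCT1, making lower transport a good first hypothesis for NOMO1.

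I would measure initial, inhibitor-sensitive uptake of labelled pyruvate at 5 mM in both lines, alongside surface MCT1 and lysate lactate dehydrogenase activity with excess NADH. Roughly halved uptake in NOMO1 with similar enzyme activity would point to transport, which you could confirm by testing whether extra MCT1 raises its flux. Similar uptake would instead direct attention to the enzyme, NADH supply or lactate pool size.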